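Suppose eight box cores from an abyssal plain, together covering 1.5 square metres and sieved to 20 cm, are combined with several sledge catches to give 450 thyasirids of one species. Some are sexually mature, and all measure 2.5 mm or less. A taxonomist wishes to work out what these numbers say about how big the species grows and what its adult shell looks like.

Growth and shape change can continue after maturity, so let larger animals occur randomly at density d. Cores covering area A miss them all with probability exp(−dA). Setting this to 0.05 gives d ≈ 3/A, so two per square metre remain possible here. The 450 small specimens never enter the calculation. Clumping loosens the bound, mud below 20 cm lies outside it, and skimming sledges cannot fill that gap. Larger adults are therefore neither shown nor excluded. Examine deep-digging, high-volume hauls, or state that full-grown size and form remain undetermined.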